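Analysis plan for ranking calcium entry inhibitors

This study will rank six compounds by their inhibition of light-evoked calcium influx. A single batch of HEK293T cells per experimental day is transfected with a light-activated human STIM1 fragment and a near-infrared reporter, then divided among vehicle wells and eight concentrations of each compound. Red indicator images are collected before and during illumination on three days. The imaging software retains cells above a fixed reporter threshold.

We will use the standard reporter threshold. Excluding faint cells is a concern in hosts where a STIM1 actuator, acting through native Orai, responds more weakly at high expression, as can happen in a β-cell line. This assay uses HEK293T, in which nearly all expressing cells respond and additional Orai1 offers no benefit. Neither channel co-expression nor a special low-expression gate is therefore needed.

For every retained cell, the response will be (F − F0)/F0 after background subtraction. F0 will be the mean signal before blue light, and F will be the signal 100 seconds after its onset. Cells will not be excluded for failing to respond, since that is the expected effect of an inhibitor.

Responses will be averaged by well and expressed as a percentage of the vehicle mean on the same plate. We will fit a four-parameter logistic curve for each compound on each day. Compounds will be ranked by geometric mean IC50, with confidence intervals that treat days as the independent replicates.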